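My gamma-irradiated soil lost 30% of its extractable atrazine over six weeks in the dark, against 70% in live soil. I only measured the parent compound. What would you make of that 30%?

My best bet is a mixture of stronger sorption and chemical hydrolysis, and 30% in six weeks is plausible without any biology. Report it as loss of extractable parent, since your measurements cannot establish degradation.

I'd consider these explanations, in order:

1. Atrazine becomes harder to extract as it ages in soil. Re-extract retained soil with hot aqueous methanol. Any extra parent was sequestered, although truly bound residues will stay behind.
2. Some hydrolyzed to hydroxyatrazine, especially if the soil is acidic. Look for it by LC-MS or HPLC against a standard, checking its recovery because it sorbs strongly.
3. Recovery was incomplete or drifted. If you compared against the nominal dose, some of that 30% may never have been recoverable. Extract a freshly spiked sample to check.
4. The soil wasn't sterile throughout. Even 50 kGy can leave survivors, which could escape an initial check and regrow in moist soil. Plate the six-week soil, or rewetted and incubated leftovers, on R2A for a week or two. Growth alone wouldn't show that they degraded atrazine, but appreciable deethylatrazine or deisopropylatrazine would suggest biological activity.

The extra 40 percentage points in live soil point to microbial degradation, but the subtraction is approximate because the processes compete for the same atrazine and irradiation alters soil chemistry.

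Start by checking any saved extracts for those three metabolites. Next time, sample in triplicate on days 0, 1, 7, 21 and 42, since an early drop that levels off favors sorption. For a full mass balance, use ring-labeled carbon-14 atrazine, trap the carbon dioxide and combust the extracted soil.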